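Read the balance hastily, and you will think that your carbon nanotubes carry far more polymer than they do. You heat polyamine-coated tubes in oxygen and call the lost weight coating. But the coated tubes probably burn too, at temperatures that bare ones withstand, so even a bare-tube blank leaves the estimate high.

Biochemists meet something similar when they watch a ligand leave an enzyme on a sensor chip. Certain enzymes, densely packed, probably join up and cleave the ligand. Escaping products then add to the apparent dissociation. Each instrument faithfully records a sum, and we mislabel it as a single process.

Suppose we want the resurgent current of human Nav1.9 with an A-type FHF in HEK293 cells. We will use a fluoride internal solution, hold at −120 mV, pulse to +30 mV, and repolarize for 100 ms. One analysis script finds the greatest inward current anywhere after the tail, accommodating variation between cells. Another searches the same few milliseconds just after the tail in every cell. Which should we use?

A broad search assigns everything it finds to one process, so any other process pulling the same way can enlarge the answer. Our burning carbon, our escaping product, is a current that Nav1.9 develops over tens of milliseconds and sustains for at least a second. Channels are probably recovering from inactivation and reopening, giving window current. It requires no FHF, so the first script can find resurgence where there is none.

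Could we subtract the final current as a blank? That would err the other way, removing current that had not yet developed at the early peak.

Take the second script, because FHF-mediated resurgence here peaks about 2 ms after repolarization. Use cells without FHF to place the window, opening near 4 ms, or sooner if their tails allow, and closing before the slow growth. Divide by the transient peak near −30 mV, and report the late component by itself.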